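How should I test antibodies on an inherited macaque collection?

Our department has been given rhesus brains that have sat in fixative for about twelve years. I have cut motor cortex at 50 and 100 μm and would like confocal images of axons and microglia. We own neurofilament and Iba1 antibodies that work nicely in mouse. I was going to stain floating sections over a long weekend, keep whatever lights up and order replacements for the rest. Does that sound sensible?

A single weekend could make you discard good antibodies. In human brain fixed for years, even 72 hours can leave labeling weak or confined to the surfaces, possibly because antibody runs out or moves slowly through cross-linked tissue. Supplying fresh primary once or twice more often solves this, with no antigen retrieval or clearing. That experience is largely qualitative, mostly at 50 μm, and may not carry over to macaque, so run this as a pilot.

1. Put the sections in PBS under a 30-watt ultraviolet lamp for 18–24 hours. This lowers the autofluorescence that would mask thin processes.
2. Treat them with 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
3. Shake them for 72 hours at 4 °C in primary made up in blocking solution. A normal dilution of 1:200–1:250 is a reasonable start.
4. Draw off the primary, add a newly made batch and leave it another 72 hours. This is the change that counts. Try two rounds altogether for your 50 μm sections and three for the 100 μm ones.
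5. Wash and give two hours of secondary at room temperature. The thicker sections get a second, fresh application.
6. Run adjacent sections through one, two and three rounds, including your oldest material and controls lacking primary. Take stacks without changing the confocal settings, subtract background and plot signal by depth.

A trough in the center points to poor penetration, while a continuous fall away from the objective points to light loss. Adopt the smallest number of rounds that gives uniform labeling and convincing axons or microglia. The pilot takes about eleven days.

Order replacements only for antibodies that still fail after round three. Iba1 may be one, since some products that work in mouse fail in archived human tissue while others succeed.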